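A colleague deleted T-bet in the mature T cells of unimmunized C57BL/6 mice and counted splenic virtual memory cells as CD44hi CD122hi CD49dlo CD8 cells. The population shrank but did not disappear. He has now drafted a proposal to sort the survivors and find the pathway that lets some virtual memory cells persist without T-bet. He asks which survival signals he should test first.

First establish what survived. This gate also holds Ly49+ CD8 regulatory cells, which apparently do not need T-bet, so deletion can leave them dominating the remainder. His screen could end up studying their survival instead.

He should add anti-Ly49 clone 14B11, measure the positive fraction f in every knockout and control, and calculate virtual memory frequency as gate frequency × (1 − f). Only a persisting Ly49− population, sorted separately, would justify the proposal. Evidence across laboratories is mixed, so he should verify each fraction's T-bet dependence in his own line.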